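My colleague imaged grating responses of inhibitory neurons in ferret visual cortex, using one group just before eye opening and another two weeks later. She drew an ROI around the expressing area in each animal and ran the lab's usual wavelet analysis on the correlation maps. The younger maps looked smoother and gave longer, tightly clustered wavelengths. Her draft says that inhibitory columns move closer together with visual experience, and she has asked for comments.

Smooth maps like these can arise when a stimulus activates most of the labeled area together. Cutting out an ROI leaves a raised slab of correlation, and its edges can pull a wavelet fit toward long wavelengths. The tight clustering might simply reflect similar ROIs.

The essential revision is to refit every ferret with its ROI set to one constant value. If her code centers the maps, she should use a smooth, nonperiodic decline with matched noise. At each age, she should test measured against control wavelengths in pairs and report both, with the confidence interval of the difference.

She should also look for recurring patches and a dip and rebound in correlation with distance. Applying the younger ROIs to clearly modular older maps will show whether those ROIs can reveal columns.

Her claim requires both ages to show patches and separate from their controls. If the younger group fails, she should write that evoked modular spacing could not be established before eye opening. Hidden modules, or modular spontaneous activity, would remain possible.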